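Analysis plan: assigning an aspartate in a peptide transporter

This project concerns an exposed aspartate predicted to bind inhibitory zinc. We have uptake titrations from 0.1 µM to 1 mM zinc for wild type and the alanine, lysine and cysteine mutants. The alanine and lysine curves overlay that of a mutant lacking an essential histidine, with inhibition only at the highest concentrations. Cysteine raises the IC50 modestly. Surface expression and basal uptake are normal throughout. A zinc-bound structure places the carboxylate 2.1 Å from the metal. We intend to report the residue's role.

An assignment becomes suspect when alanine leaves inhibition intact and modest lysine or cysteine effects are used to defend a modelled contact. Here alanine removes high-affinity inhibition in a functional transporter, and the structure independently shows the contact. We will therefore assign the aspartate as a ligand in the usual way.

We will normalise uptake to each construct's zinc-free control and compare a one-component fit with v/v0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2). K1 and K2 denote the high- and low-affinity IC50 values, and f denotes the fraction inhibited through the high-affinity site. The histidine mutant will define the background. Curves matching it will be reported as lacking a detectable high-affinity component. For the others, we will give K1 and f with confidence intervals, treating K1 as functional potency.

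The conclusion will rest on the alanine result and the structure, with the other substitutions described as compatible. Since mutational evidence on such sites has varied between laboratories, we will check that the loss of inhibition holds across our independent transfections.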